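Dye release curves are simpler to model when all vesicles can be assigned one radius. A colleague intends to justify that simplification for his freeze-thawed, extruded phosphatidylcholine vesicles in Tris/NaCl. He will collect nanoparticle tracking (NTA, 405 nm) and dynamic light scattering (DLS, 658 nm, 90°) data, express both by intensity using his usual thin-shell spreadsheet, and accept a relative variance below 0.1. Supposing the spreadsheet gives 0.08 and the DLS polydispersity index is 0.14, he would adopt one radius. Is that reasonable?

Those readings would not justify one radius. For vesicles like these, converting NTA counts to intensity weighting typically puts relative variance (RV, variance divided by squared mean) about 40% below the polydispersity index (PDI), while doing little to align the means. A polydisperse stock can thus slip under 0.1, and 0.08 is about what to expect from a PDI of 0.14. His model could then attribute a spread of release rates to the membrane when size variation contributes.

He should remove the conversion. From three 30 s videos, he should discard short tracks and estimate the number-weighted distribution by iterative maximum likelihood. The fit begins with a uniform distribution and ends once chi-squared between the observed and predicted mean squared displacement histograms changes by less than 1%. Its mean and RV belong beside the cumulant diameter and PDI from three 1 min DLS runs.

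He should expect the unconverted RV to lie nearer 0.14, above his cutoff, and should plan to fit the release curves with a distribution of radii.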